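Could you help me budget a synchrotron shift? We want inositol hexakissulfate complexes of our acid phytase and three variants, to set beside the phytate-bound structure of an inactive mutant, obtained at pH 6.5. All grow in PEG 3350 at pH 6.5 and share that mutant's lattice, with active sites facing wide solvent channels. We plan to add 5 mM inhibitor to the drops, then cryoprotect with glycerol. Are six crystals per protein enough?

Most people would worry about access through the lattice, but your open channels make that unlikely to limit you.

My concern is that two different ligands get one condition, known to suit only the first. Anything tested far from its own optimum is underrated, however often you repeat the test. Two related proteins can likewise seem very unequal in yield from one expression vector and similar from another, possibly because the vector's leader sequence suits them differently.

Your shared condition is pH. Although phytate binds at 6.5, this mimic can weaken about a hundredfold between pH 3.0 and 5.5. You could spend the shift collecting 24 empty structures.

Before counting crystals, measure IC50 at fixed substrate concentration from pH 6.5 down to 3.0. Grow crystals as usual, then move them to the most inhibitory pH they tolerate. Start with 10–25 minutes in fresh 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, near its solubility limit. Keep that pH, buffer and inhibitor concentration during cryoprotection.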